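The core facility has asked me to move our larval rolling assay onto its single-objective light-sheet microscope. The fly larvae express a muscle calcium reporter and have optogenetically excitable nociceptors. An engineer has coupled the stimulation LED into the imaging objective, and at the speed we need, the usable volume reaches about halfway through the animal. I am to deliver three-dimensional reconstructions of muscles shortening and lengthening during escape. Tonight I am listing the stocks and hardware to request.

The LED reaches the larva from the same side that I image. Since larvae roll toward nociceptive input, I should expect something like eight rolls in ten to show near-side muscles contracting into the C-bend. Recording volumes will not recover relaxation in the half I cannot see. I will request a stock for activating the downstream Goro command neurons, which can reveal both phases, or allow about six rolls per lengthening example. Moving the LED opposite the objective might reverse the bias, but that is untested, so I would count phases before relying on it.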